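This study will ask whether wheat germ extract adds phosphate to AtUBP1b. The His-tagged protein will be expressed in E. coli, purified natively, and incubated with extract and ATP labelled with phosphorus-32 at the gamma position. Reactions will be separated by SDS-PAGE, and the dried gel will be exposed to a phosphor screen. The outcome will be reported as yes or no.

The analysis will follow the standard radiolabel design. AtUBP1b does emerge from E. coli already phosphorylated, which matters when phosphospecific antibodies or mass spectrometry provide the readout, or when the protein serves as an unphosphorylated reference. Here the screen records only radioactivity. Phosphate acquired in the bacterium is unlabelled and contributes nothing to the image, and this assay works for AtUBP1b in wheat germ extract. No phosphatase pretreatment is needed.

Three reactions will receive equal amounts of labelled ATP and the same incubation. One will contain extract plus AtUBP1b, one extract alone, and one AtUBP1b alone. The extract-only lane is necessary because the extract labels its own proteins, some of which could run near the substrate. The protein-only lane will show whether the preparation takes up label without extract.

All three will share one gel and one exposure, with staining to locate AtUBP1b. We will conclude that the extract adds phosphate if a radioactive band appears at that position only when both components are present.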